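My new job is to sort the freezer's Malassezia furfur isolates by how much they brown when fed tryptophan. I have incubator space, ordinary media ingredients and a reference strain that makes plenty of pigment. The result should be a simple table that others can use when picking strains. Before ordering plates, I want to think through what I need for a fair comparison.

The obvious route is Tween 80 agar plus a positive control, but that can give false low producers while the control looks perfect. CBS1878 browns there. CBS14141 looks weak there at up to 0.5 mg/ml tryptophan, although it browns dose-dependently on minimal or peptone-free modified Dixon agar.

Why would that be? The lack of added sulfur is one candidate, as sulfate promotes pigment in liquid culture. Poor growth is another. I needn't settle it, since switching medium helps whichever applies.

I'll use minimal agar, which per litre is 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. I'll add no ammonium, which lowers pigment relative to growth in the liquid version. Each isolate gets 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, and on days 4 and 8 I'll compare colonies and agar with its zero plate. Anything known only as pale on Tween 80 agar stays unclassified until I've replated it.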